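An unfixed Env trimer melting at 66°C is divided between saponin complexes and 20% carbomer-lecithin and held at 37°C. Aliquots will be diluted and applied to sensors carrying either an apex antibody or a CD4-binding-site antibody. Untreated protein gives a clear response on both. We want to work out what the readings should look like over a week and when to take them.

Within the linear range, response is proportional to surviving epitope: R(t) = kC(t). Retention is therefore 100 × R(t)/R(0), using untreated protein for R(0). Mere opening would spare the CD4-binding site, but general degradation lowers both signals, so their ratio can conceal the loss. Carbomer-lecithin appears to cause such degradation despite thermostability. Expect both signals to reach background within three days, whereas saponin leaves about half after a week. Because few trimers have been examined, check yours at 0, 2, 6, 12, 24, 48 and 72 hours, with native gels alongside.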